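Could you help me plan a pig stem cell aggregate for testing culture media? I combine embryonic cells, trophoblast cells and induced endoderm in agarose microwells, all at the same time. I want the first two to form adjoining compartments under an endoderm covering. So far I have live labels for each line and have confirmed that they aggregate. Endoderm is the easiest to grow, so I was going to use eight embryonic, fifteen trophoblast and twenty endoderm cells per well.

I would settle the endoderm dose before testing any media. In the mouse system, endoderm outcompetes trophoblast for the embryonic surface. Around five cells cannot cover it, but around ten can exclude trophoblast with exactly the same binding preferences. Your twenty might therefore build a handsome shell around the wrong contents.

First, make doublets of each unlike pair and measure contact angles after an hour. If endoderm–embryonic angles exceed trophoblast–embryonic angles, the contact you need is probably weaker, and endoderm should be scarce during sorting.

Next, keep your eight embryonic and fifteen trophoblast cells and compare three, five, ten and twenty endoderm cells. Image all three labels on days 1 and 3. An incomplete early cap is acceptable, but an embryonic cluster sealed off early is unlikely to recover. Select a dose that retains direct embryonic–trophoblast contact and eventually covers both compartments.

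Even in mice the evidence is modest and labs disagree. Pig cells and induced endoderm may behave differently, so let this comparison test the idea and set your number.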